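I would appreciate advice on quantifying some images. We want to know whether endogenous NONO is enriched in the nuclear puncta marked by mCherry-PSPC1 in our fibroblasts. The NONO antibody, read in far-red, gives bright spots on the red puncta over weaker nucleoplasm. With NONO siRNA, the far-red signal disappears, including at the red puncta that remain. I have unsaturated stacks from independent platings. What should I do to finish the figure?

Calling this result undetermined would throw away good evidence. Testing an antibody against a fluorescent target fusion matters when unstained puncta are about to be reported as lacking the protein. Your puncta stain, and knockdown removes that staining, so you need no new construct. Outline puncta by mCherry, subtract background, and divide their far-red intensity by that of nearby nucleoplasm. Average per cell, summarise by plating, and show the knockdown at matching settings. Report the enrichment of endogenous NONO, without inferring binding from overlap.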